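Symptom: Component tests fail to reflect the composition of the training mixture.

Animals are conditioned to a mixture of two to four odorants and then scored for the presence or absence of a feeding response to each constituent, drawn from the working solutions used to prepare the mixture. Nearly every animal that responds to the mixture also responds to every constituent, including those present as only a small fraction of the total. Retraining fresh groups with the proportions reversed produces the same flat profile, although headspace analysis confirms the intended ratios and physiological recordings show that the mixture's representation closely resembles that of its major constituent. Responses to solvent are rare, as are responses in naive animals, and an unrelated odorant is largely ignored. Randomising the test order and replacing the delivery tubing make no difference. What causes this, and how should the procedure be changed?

The likeliest cause is a saturated test. A present or absent score shows only that a memory exceeds the response threshold, so weakly and strongly learnt constituents can look identical even at their training concentrations. Using the working solutions can also deliver a minor constituent at far above its level in the mixture. The controls argue against contamination, innate attraction and indiscriminate responding.

Change the procedure as follows:

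1. Keep training unchanged and dilute the test stimuli. Pilot every constituent in the same series, reaching at least tenfold below the weakest training concentration. For training at 1:10 and 1:100, try 1:1,000, 1:100 and 1:10, expecting that differences may appear only at 1:1,000. The useful level depends on the animal, solvent and delivery system, so dilute further if needed. The quickest check is to compare major and minor constituents across this series, since separation on dilution points to saturation.

2. Choose a common dilution at which the best constituent elicits responses in about 50 to 70% of animals, or compare whole concentration response curves. Confirm in separate animals that each odorant can be learnt and discriminated at that dilution, so that poor detection is not mistaken for poor learning. Verify delivery by headspace analysis, because equal liquid dilutions do not give equal vapour concentrations.

3. Test the reversed-ratio groups with identical stimuli. Comparing the same odorant after training as the major or minor constituent separates learning from detectability.

4. Record response latency and duration on video, scored blind, to recover differences among animals that all respond.

5. Leave tests unrewarded, counterbalance odorant order and use separate groups for each dilution to limit extinction. Retain the solvent and unrelated odorant controls, and finish with the training mixture to confirm that the animals still respond.

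If the profile stays flat at intermediate response rates, overtraining may have brought every association to its maximum. Reduce conditioning to one to three trials, or weaken the reward.

If that also fails, test a chemically similar odorant that was absent from the mixture. A strong response suggests generalisation among related constituents, which calls for more distinct odorants. A weak response suggests that the minor constituents really are learnt well, despite the physiological dominance of the major one. In that case, reward one ratio against the unrewarded reverse ratio to test directly whether proportions can be learnt.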